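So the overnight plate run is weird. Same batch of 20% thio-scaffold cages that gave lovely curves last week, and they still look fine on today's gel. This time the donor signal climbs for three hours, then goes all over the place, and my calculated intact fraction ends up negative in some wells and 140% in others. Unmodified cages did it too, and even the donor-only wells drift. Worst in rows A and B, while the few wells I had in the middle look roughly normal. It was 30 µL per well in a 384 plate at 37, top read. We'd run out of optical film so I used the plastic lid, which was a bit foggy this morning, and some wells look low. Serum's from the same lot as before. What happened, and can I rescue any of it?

This is almost certainly evaporation under the loose lid, with condensation adding optical noise. Outer wells dry fastest, changing the concentration and meniscus, while fog interferes with a top read. That explains why even donor-only wells drift and why normalising gives impossible fractions. Your cages are probably fine.

You may be able to rescue the middle wells, provided they kept their volume and their controls stayed steady. Plot the raw donor-only traces by position and cut the data where drift begins. Don't assume the first three hours are safe, since evaporation could contribute to that climb. If you recorded acceptor emission too, the acceptor to donor ratio will cancel some artefacts, but it cannot undo the effect of concentrating the serum. Discard the visibly low wells and treat the rest as preliminary.

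Repeat once you have optical film, even if you have to borrow some. Use 50 to 60 µL if the wells allow, fill the outer two rows and columns with water, and spread replicates and controls across the interior. Seal firmly, spin briefly and prewarm the reader. To avoid fog, set the top slightly warmer if possible, or bottom read a clear-bottomed plate.

If you can't get film, incubate closed tubes in a cycler with a heated lid and read aliquots at each time point.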